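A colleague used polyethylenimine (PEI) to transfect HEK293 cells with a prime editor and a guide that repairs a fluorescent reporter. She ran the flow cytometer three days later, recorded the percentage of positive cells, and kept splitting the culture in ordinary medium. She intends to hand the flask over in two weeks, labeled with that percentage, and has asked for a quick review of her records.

The label will probably overstate what is in the flask. Although the repair is inherited, its frequency tends to drop after 72 hours. Edited cells probably took up the most PEI and DNA, so they die or stall while their neighbors divide. Evidence for this is limited, and she should recount every three days until the percentage settles. Dividing the final value by the first gives her retention.

A drop would not show that the repair is harmful. To test that, she should sort positives and negatives, let them recover, and mix positives 1:1 with negatives and, separately, with parental cells. If the ratios hold at three-day checks over twelve days, delivery is the likely culprit.

Next time, she should try milder reagents and choose by late yield, expecting some loss to remain. Failing that, she can integrate editor and guide with piggyBac, linking puromycin resistance to the editor through P2A and selecting continuously. That construct should use CAG, since an integrated CMV editor can underperform transient delivery. Weak editing after a week calls for an expression check before any guide redesign.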